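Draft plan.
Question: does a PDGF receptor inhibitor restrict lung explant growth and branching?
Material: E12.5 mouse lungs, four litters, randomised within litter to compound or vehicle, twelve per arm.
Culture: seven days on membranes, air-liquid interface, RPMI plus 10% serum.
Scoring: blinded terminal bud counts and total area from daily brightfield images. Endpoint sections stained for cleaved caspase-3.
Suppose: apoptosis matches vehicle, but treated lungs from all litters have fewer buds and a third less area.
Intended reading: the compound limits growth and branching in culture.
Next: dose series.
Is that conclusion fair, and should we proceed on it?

Fewer buds and a third less area, seen in all four litters, would be hard to attribute to how the lungs were allocated. Small differences in developmental stage matter a great deal at E12.5, but randomising within litter spreads them across both arms, and the daily images record where each lung started. Blinding guards against biased counting, and the vehicle arm accounts for the solvent, the serum and the strain of a week in culture.

Could something else give the same picture? Projected area can fall because an explant spreads less on the membrane while staying thicker, and buds can be hidden in thick tissue. However, the daily series follows new buds from the early stages, when they are easy to resolve, and the endpoint sections would show a gross difference in thickness. General poisoning is another candidate. Matching cleaved caspase-3 argues against sustained apoptosis, although it cannot exclude earlier or non-apoptotic death. Extensive damage of either kind would probably be evident as collapse or darkening in the images, or as dead tissue in the sections.

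The compound might also slow proliferation through another kinase, or reduce branching simply because the lung is smaller. Those possibilities would matter if the claim were that PDGF receptor signalling specifically controls branching. The intended reading says only that this compound limits growth and branching in culture, which holds in either case. Had the arms looked alike, serum binding or loss of drug activity could have concealed an effect, but a clear difference shows that enough active compound reached the tissue. Nor do the similar apoptosis levels undermine the finding, since growth can slow without cells dying.

The conclusion is fair as worded, and the most useful remaining question is whether the effect is graded and appears at concentrations plausible for the intended target. That is what the next experiment already addresses, so proceed with the dose series as planned.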